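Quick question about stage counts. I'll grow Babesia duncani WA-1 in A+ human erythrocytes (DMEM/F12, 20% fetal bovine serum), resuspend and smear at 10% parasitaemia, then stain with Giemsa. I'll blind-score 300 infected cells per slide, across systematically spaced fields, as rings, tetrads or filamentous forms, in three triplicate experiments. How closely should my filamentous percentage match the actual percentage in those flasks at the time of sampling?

Let's follow a cell from flask to tally and ask where we could gain or lose filamentous forms. We resuspend first, so settling shouldn't select what enters the pipette. We then spread, dry and fix the film. Could that create or erase filaments? To matter, it would have to reshape a substantial share of parasites enough to change their category. A thin film dries within seconds to a minute, while development takes hours, and the parasites remain inside their host cells. We'd expect some flattening, but little reclassification if we smear promptly.

Next, we might worry that spreading sorts the cells. It would have to separate erythrocytes carrying filaments from those carrying other stages, since uneven parasitaemia alone wouldn't alter our ratio. These cells are similar in size, and our systematically spaced fields should average out modest differences.

Finally, could we mistake a filament for a stretched ring? Occasionally we will, but Giemsa shows these shapes well enough that a fixed rule for borderline and mixed-stage cells should keep that error small.

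So we should expect a close match to the flask's percentage of infected cells carrying filamentous forms, limited mainly by counting error. If the true value is 20%, then 300 cells gives a 95% margin of roughly 4.5 percentage points per slide, and at 10% it is roughly 3.5 points. Across nine slides, those counting margins fall to about 1.5 and 1.1 points, although real differences between flasks and experiments will widen the spread we see.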